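A microbiologist would naturally assume that a clean zone around an antibiotic disk, read the next morning, contains no survivors. Yet with meropenem and bacteria making OXA-48-like drug-degrading enzymes, a zone that is empty at 20 hours can hold colonies at 40.

Physiologists meet a similar difficulty with the channel blocker ZD7288. Twenty minutes may serve in thin, warm tissue, but thick, cool spinal slices can need about ninety, probably partly because deep cells are reached slowly. In each field, a customary waiting period converts a late response into a negative one.

**Worked case**

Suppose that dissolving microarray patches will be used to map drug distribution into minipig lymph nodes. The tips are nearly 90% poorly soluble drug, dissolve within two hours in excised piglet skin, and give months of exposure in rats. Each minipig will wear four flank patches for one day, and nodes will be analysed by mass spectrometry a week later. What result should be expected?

All the support for this timing comes from other preparations, and where a process runs more slowly, the same allowance captures only its beginning. Excised skin resembles the thin slice, while removal resembles discarding the plate after one night. Tips that have not separated are thrown away too. Expect little or no drug in the nodes, which could be misread as poor lymphatic distribution.

The size of the delay has to be learned directly. In living minipig skin these tips can need days, probably because water is scarce, and a day's wear may deliver less than 1%. Evidence is limited, so treat 48 hours as a starting point. Pilot it alongside 24 hours and a longer period, and map tissues using the shortest tolerated wear that gives vanished tips, steady residual drug and continuing plasma exposure.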